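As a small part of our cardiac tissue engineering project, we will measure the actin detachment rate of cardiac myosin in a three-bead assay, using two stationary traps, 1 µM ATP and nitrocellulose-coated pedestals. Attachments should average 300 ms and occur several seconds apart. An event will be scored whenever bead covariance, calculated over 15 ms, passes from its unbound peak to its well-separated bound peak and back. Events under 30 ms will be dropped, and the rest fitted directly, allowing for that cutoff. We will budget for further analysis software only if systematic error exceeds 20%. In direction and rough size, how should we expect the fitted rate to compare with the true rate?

We are looking at a rate near 3.3 per second, with a typical attachment spanning twenty covariance windows. The window blurs each edge, and peak-to-peak scoring could shift durations by something like 10 to 20 ms. Against 300 ms that looks like 5%, but an exponential keeps its decay constant when every duration shifts equally. Since our fit allows for the cutoff, most of that error disappears.

Missed events deserve a closer look. The covariance has to reach the bound peak, and an attachment only just over 30 ms has few chances to get there. We will therefore lose some short events that the cutoff correction assumes we kept. Only about a tenth of the eligible events lie between 30 and 60 ms, so even losing a third of those lowers the rate by roughly 3%.

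Could we be merging or splitting attachments? With several seconds between them, around 1% of gaps or fewer should be too brief to resolve, which again lowers the rate slightly. Splitting would raise it, but noise would have to carry the covariance all the way back to the unbound peak. With well-separated peaks that should be rare, as should false attachments lasting beyond 30 ms.

We should also ask whether one exponential suits the chemistry. At 1 µM ATP, most of each attachment is spent waiting for ATP, and the much shorter ADP release step mainly shapes the part of the distribution we discard. Stationary traps impose a modest load, to which ATP binding is fairly insensitive. Nitrocellulose is a standard surface, and nothing here suggests troublesome sticking.

We should expect the fitted rate to be slightly low, by a few percent and probably no more than 10%, giving about 3.2 per second for a true 3.3. We can be less sure of the sign than the size, but confident that the error is below 20%. We can proceed as planned without further software.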